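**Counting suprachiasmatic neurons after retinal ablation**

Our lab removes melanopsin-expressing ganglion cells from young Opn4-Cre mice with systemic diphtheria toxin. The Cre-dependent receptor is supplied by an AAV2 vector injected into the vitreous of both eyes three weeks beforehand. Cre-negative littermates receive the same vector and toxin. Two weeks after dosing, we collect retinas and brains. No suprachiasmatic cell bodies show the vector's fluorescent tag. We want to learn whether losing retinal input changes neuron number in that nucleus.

A low count after ablation can arise because the counted cells took up toxin themselves or because they responded to the death of other cells. The two are easily confused when the receptor allele is inherited. Any cell with a history of Cre activity may then be vulnerable, even if its reporter signal has faded by collection. Such crosses need a reporter survey at the age of dosing and a day-by-day record of cell death.

In this protocol, the receptor gene arrives in a vector placed in the eye. Suprachiasmatic neurons do not inherit it, so any Cre they expressed during development had no receptor gene to switch on. The routine comparison is appropriate.

1. **Measure the retinal lesion.** Count melanopsin-positive cells in flat mounts of both eyes, because vector coverage varies and each eye supplies both sides of the nucleus.
2. **Apply exclusion criteria set in advance.** Remove animals with injection injuries from both groups, since a damaged eye can lose input regardless of genotype.
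3. **Process the groups together under coded labels.** This keeps staining batches and the counter's expectations from creating a difference.
4. **Sample the entire nucleus.** Use evenly spaced Nissl sections and stereological counting. Losing axons may shrink the tissue and alter peptide expression, so density or peptide staining alone could misstate neuron number.
5. **Include a region without retinal input.** Stable counts there argue against a general effect of illness or tissue handling.
6. **Normalize to the Cre-negative littermates.** Percent of control equals 100 × ablated count / mean control count. These animals share the surgery, vector and toxin exposure, so the ratio isolates the ablation.
7. **Summarize by animal, with a confidence interval.** Sections from one brain are not independent. Describe a reliable difference as a downstream effect of the retinal lesion, and if there is none, state how large a loss the interval still allows.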